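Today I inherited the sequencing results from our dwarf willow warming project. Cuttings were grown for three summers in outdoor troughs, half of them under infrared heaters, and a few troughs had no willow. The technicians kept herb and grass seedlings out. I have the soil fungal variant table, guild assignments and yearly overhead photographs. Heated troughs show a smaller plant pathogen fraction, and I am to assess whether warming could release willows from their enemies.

Release would mean fewer fungi that attack willow, but this fraction counts attackers of any plant. What else lived in those troughs? The technicians' weeding would have spared moss. If the heaters dried it out, the decline of a single moss parasite could pass for good news for willows. Finding none of that fungus in the willow-free troughs would settle nothing, as they lack the canopy too.

I'll start with the variant table, expressing each variant's heated-versus-ambient change in mean share as a fraction of the guild's change. For the biggest, I'll check the taxonomy and read the actual host literature. Then I'll run abundance and diversity again, dropping the top taxon and any fungi restricted to other plants, and tabulate the estimates before and after.

A decline in willow rust would count even if it dominated everything. A decline confined to a moss specialist wouldn't support release.

I have no direct evidence for moss parasites here, so I'll also compare any suspect with moss cover in the photographs and request separate moss and willow samples for sequencing.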